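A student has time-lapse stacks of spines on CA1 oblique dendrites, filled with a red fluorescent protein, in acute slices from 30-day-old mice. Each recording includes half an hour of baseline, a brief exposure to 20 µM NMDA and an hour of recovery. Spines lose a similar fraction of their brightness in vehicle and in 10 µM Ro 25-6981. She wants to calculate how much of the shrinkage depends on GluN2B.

Subtracting these groups would put GluN2B's contribution near zero, wrongly assuming that the drug interrupted the signal. The proper comparison follows from how the measurement arises.

Background-subtracted, brightness-corrected integrated fluorescence F is proportional to volume. With baseline mean F₀, fractional shrinkage is S = 1 − F/F₀, evaluated at 50–60 minutes.

Current requires both agonist binding and an open pore. S requires agonist binding and the GluN2B cytoplasmic tail, but no current. Ro 25-6981 allosterically reduces channel opening while permitting binding. It can therefore halve current and leave S unchanged, even when GluN2B is essential.

It follows that the test must reduce agonist occupancy. Apply the GluN2B glutamate-site competitor conantokin-G at 2 µM for 40 minutes before baseline and for the whole recording. Average S within animals, then across animals, and calculate the blocked fraction as B = 1 − S(peptide)/S(vehicle).

Expect B to be roughly three-quarters. Strictly, B measures peptide sensitivity, since mixed GluN2A/GluN2B receptors are also inhibited and selectivity remains incompletely mapped. Deleting GluN2B provides the firmer test.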